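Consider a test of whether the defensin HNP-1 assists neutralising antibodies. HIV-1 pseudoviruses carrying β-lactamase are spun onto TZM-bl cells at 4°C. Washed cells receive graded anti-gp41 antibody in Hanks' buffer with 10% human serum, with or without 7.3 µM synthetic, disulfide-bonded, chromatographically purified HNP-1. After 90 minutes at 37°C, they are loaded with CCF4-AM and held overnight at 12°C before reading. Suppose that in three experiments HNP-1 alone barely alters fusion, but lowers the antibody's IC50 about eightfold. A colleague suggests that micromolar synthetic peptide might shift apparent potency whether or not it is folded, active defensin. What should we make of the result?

The colleague's suggestion requires something in the peptide addition to make the antibody look eight times stronger while leaving antibody-free fusion almost untouched. One candidate is a carrier effect, in which peptide coats the plastic and spares dilute antibody from adsorption. However, 7.3 µM HNP-1 is about 25 µg/mL, while 10% serum supplies roughly 7 mg/mL of protein. The surfaces are already blocked, and adding less than half a percent more protein could hardly raise free antibody eightfold. Residual trifluoroacetate from purification, probably tens of micromolar, is likewise too dilute to shift the buffered pH appreciably.

A second candidate is interference with the cells or readout. A cationic, amphipathic peptide can damage membranes, which could impair fusion or CCF4 retention. Serum strongly dampens that activity, though, and damage, β-lactamase inhibition or overnight dye leakage should also show in the wells given HNP-1 alone. Those barely change. The cold spin and wash precede peptide addition, so both arms start with the same bound virus. Both also share the serum and the 12°C hold, which permits substrate cleavage while suppressing further fusion.

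Neither artefact approaches the size needed, whereas a real interaction fits well. Some gp41 epitopes are exposed only briefly during entry. A peptide that slows that stage could give antibody longer to bind while hardly changing how much uninhibited virus has fused by 90 minutes. The material is purified and disulfide-bonded, and HNP-1's binding to proteins generally depends heavily on its fold.

The result is best read as real, roughly eightfold sensitisation to this antibody by HNP-1 under these conditions. A generic effect of synthetic peptide is unlikely. A linear analogue lacking the disulfides would directly test the further claim that folding is required, and would probably give little shift, but the observed enhancement stands without it.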